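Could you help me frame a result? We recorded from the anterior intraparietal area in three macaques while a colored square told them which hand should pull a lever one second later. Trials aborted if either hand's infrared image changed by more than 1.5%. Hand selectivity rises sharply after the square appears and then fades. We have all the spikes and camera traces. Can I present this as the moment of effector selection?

Such peaks can arise when a cue triggers hand-specific twitches too small to abort the trial, adding motor commands or feedback to your recordings. For each macaque separately, reference the accepted trials' camera traces to pre-cue values. Decode the instructed hand from cue and delay motion with cross-validated linear discriminant analysis, comparing against shuffled labels. Then see whether the peak appears in animals whose motion decodes at chance, and rest any selection claim on them. If it occurs only alongside informative motion, call it possibly movement-related, since that association cannot establish cause.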